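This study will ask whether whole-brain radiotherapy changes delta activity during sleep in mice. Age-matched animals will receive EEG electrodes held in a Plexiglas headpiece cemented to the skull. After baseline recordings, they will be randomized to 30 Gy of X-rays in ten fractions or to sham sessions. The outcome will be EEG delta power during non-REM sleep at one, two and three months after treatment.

The order of surgery and irradiation matters when the cortex is imaged through cemented Plexiglas. Anecdotal evidence indicates that X-rays can degrade such a window, creating an optical change that unirradiated shams do not share. Here the Plexiglas only holds electrodes, and the outcome is a voltage. Its transparency has no bearing on the measurement, so neither delayed implantation nor a clarity pilot is needed.

The work will proceed in these steps.

1. After surgical recovery and acclimation, we will record 24 hours of baseline EEG with video. Each follow-up will use the same amplifier settings and start at the same time of day.
2. We will verify dosimetry with the headpiece in place and give both groups the same anesthesia and handling.
3. A scorer blind to treatment will label four-second epochs by sleep state. Epochs containing movement artifacts or signal dropout will be removed under rules fixed in advance.
4. For every mouse and session, we will average the power spectra of non-REM epochs, integrate from 1 to 4 Hz, and take the natural logarithm.
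5. We will fit a mixed model to the follow-up values, with baseline log power as a covariate, fixed effects for treatment, month and their interaction, and a random intercept for each mouse.
6. The primary contrast will be irradiated minus sham at three months. We will exponentiate it and its 95% confidence limits to report a power ratio. The earlier months will be secondary outcomes.
7. We will inspect model residuals and list missing recordings, with reasons, by group.

The baseline accounts for stable differences between mice, and concurrent shams account for aging and ordinary electrode drift. We will therefore implant before irradiation and retain each animal's own baseline.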